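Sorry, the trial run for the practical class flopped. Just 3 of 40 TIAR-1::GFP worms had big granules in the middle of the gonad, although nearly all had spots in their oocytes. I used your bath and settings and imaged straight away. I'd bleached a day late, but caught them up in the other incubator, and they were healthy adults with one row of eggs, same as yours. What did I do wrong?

My best bet is the catch-up, so check what temperature the other incubator actually runs at. Worms raised at 24 to 25°C can look perfectly staged and still form oocyte granules after heat shock, yet rarely make large ones in the gonad core. They may be acclimating, though the mechanism is unknown. The oocyte spots suggest that the reporter and imaging are fine and the worms felt the heat. No need to apologise, as this is what trial runs are for.

For the repeat, keep them at 20°C from bleaching onwards, allowing about three days and plenty of food. If you fall behind, move the session or use a backup batch, since a brief return to 20°C may not undo warm growth. To test the explanation, raise a second plate in the other incubator, starting it about a day later so the stages match, and shock both together. Score core and oocytes separately, and include unheated worms.

If only the 20°C worms reliably form large core granules, you have your answer. If both fail, put a thermometer beside the plates and check that the agar side is in full contact with the water, since thick or stacked plates warm slowly. Then try another 30 to 60 minutes.

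For the class, bleach batches on two consecutive days and stagger the shocks, because the granules fade during recovery. Save some good images from the repeat in case anyone's slide fails.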